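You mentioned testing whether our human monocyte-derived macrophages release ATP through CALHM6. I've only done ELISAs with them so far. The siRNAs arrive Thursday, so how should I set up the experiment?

Compare control and CALHM6 siRNA during three hours of TLR stimulation, using the first donor to establish knockdown. For Thursday, have day five or six macrophages at 50,000 per well in 96-well plates, plus larger wells for RNA. Transfect two separate CALHM6 siRNAs and a non-targeting control at 25 nM with RNAiMAX. After 48 hours, refresh the medium and add 20 ng/ml IFN-γ overnight to half the RNA wells to induce CALHM6. Aim for at least 70% knockdown by qPCR, trying 50 nM or electroporation if it falls short.

Unlike ELISA cytokines, ATP disappears within minutes, and rough pipetting releases it. To unprimed wells in 100 µl normal medium, gently add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL67156 to slow breakdown. Compare with ARL67156 alone in triplicate, collecting after three hours at 37°C without washing. Skip the brief calcium removal used for CALHM1, which is unlikely to work, probably because CALHM6 stays intracellular until recruited to the surface. These are mouse macrophage conditions and may need adjusting, so run a time course and check recovery of spiked ATP with your first donor.

Spin the supernatants and read immediately in white plates with a luciferase ATP kit, against 1 nM to 1 µM standards in matching medium. Express release as a percentage of ATP in lysed parallel wells, subtract the unstimulated value, and check LDH to exclude leakage from dying cells.

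Repeat the best condition in four to six donors, analysed as pairs. Lower release with both siRNAs and unchanged LDH supports a role for CALHM6. Your TNF ELISA makes a handy check that the cells still respond to LPS.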